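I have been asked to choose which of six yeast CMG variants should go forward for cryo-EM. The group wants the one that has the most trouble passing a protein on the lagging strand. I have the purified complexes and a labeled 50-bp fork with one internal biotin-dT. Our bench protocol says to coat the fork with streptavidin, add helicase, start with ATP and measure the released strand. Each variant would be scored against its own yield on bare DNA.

Above all, I need to put CMG on the fork before the obstacle goes on. A protein already sitting on such a short duplex can cost about half the product, apparently by hindering loading. My winner could simply be the variant that loads worst on crowded DNA.

I will give 50 nM of each variant two hours at 37°C with 5 nM bare fork and 0.1 mM ATPγS. Next comes enough traptavidin to shift all the DNA, and then 2.5 mM ATP with excess free biotin for 10 minutes at 30°C.

I am switching proteins because streptavidin slips off standard biotin-dT in duplex DNA, although it holds on single strands. That loss could make a defective variant look competent. I will check retention by challenging the bound duplex with biotin, without CMG, for the assay's duration and at its temperature.

The loading explanation is only inferred from order of addition, so each variant gets both orders and a bare control. I will rank them on helicase-first yield divided by bare yield.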